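A nematode growing poorly on auxin, which triggers destruction of a chosen protein, seems to prove that the protein matters. But concentrated auxin from ethanol stocks also impairs the bacterial lawn that worms eat. Why is unresolved, but the animal may simply be underfed.

An isolated mouse muscle that makes no detectable extra protein when stretched seems unresponsive. Move the experiment from a glucose and amino acid buffer to complete medium, however, and synthesis rises, perhaps because a missing nutrient is restored. Both readings risk mistaking poor provisioning for biology.

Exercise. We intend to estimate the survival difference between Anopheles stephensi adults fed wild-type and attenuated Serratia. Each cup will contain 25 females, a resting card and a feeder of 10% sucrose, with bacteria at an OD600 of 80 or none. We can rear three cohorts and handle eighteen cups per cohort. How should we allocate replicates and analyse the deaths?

Solution. Before dividing cups, observe that everything the insects consume passes through the treated feeder. If that leaves a need unmet, every replicate repeats the same bias. Like auxin, the bacteria alter the provisions of treated groups alone. Like the muscle buffer, the sugar provides energy without ensuring sufficiency. What is missing here is clean water, so richer food is no remedy, and six identical cups per treatment might measure the wrong gap very precisely.

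In Aedes aegypti, survival under this regimen reflects both infection and water restriction. Water appears to add about twelve days with an attenuated mutant but only three with wild type. The evidence is slender and the mechanism open, so build in a test for Anopheles.

Within each cohort, give each treatment three cups with a separate sterile water feeder and three without. Reserve one of each trio for gut counts at 24 to 48 hours and later. Fit a survival model with a strain-by-water interaction, accounting for cup and cohort, and report the strain difference separately with and without water.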